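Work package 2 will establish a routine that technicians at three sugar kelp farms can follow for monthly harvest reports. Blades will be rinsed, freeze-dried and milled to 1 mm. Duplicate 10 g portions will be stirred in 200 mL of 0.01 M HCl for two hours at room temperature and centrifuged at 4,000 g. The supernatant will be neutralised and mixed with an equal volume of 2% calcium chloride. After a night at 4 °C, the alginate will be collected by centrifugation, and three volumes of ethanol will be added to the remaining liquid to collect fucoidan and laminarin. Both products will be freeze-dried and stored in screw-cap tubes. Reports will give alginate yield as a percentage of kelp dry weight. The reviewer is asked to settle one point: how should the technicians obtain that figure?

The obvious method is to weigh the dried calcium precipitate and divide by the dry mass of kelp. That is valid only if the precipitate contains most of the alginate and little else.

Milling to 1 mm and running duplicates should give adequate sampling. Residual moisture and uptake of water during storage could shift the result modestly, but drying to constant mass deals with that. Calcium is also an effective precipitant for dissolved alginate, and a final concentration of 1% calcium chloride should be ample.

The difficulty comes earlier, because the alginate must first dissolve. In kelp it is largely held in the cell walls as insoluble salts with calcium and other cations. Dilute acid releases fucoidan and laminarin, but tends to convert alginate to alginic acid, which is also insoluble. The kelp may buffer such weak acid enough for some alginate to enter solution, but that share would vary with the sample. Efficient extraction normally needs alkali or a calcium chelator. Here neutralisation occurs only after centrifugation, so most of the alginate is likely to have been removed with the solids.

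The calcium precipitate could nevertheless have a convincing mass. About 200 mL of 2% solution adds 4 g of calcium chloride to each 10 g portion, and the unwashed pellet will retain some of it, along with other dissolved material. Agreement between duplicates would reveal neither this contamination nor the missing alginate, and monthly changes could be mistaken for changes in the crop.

What would show that any weighed solid is alginate? Nothing in the routine identifies it, and a stronger extraction would leave that gap open. Alginate consists of mannuronic and guluronic acids, so measuring those gives a figure that salt and other polymers cannot inflate.

The chemistry establishes that the pellet may be impure, but not how impure. That is known only from limited experimental evidence on such extracts, whose calcium pellets can be mostly other material and can hold more fucose than mannuronic acid. Weighing may then overstate the recovered alginate severalfold. Some alginate can also escape calcium and appear in the ethanol precipitate.

Technicians should therefore weigh both dried products and send portions, with some milled kelp, to one laboratory for acid hydrolysis and anion exchange chromatography. A known alginate should be run alongside to correct for hydrolysis losses. For each product, the corrected mass fractions of the two acids are added, multiplied by 0.907 to convert free acids to polymer, and multiplied by the product's mass. The total, as a percentage of kelp dry mass, is the extracted yield. The milled kelp result should appear beside it as the crop's alginate content, since this extraction leaves most behind. Until analysed, the pellet should be reported only as calcium precipitated solids.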